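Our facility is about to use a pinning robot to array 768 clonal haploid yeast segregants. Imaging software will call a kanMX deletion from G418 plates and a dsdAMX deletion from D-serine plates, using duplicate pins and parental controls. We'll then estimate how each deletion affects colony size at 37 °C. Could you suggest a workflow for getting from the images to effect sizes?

Check the D-serine calls before fitting anything. With dsdAMX, a tenth or more can be wrong, though the evidence covers only one cross. Duplicate pins repeat systematic errors, and neither parental controls nor a 1:1 ratio excludes them.

Test both alleles by PCR in the parents and 20 segregants from each D-serine class, mixing G418 types. Any confirmed mismatch means typing all 768 and reviewing the medium. With none, errors are below about 7.5% at 95% confidence, so proceed if that is acceptable or sample more. Then regress colony size on the settled genotypes.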